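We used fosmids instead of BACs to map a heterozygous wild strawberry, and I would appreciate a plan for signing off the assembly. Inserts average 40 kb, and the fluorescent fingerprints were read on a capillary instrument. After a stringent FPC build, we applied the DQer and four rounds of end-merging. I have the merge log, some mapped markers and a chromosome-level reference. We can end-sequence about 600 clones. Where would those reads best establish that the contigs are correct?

Spend most of them on contigs that remain rich in questionable (Q) clones. Whatever the vector, the DQer only retries contigs at stricter cutoffs. Unrelated regions with strong band sharing can join in the first build and pass through with their Qs intact. Those joins will never appear in your merge log.

1. Compute Q clones divided by total clones for every final contig, and sort downward. Start with those above about 20%, or twice your average. Pass over tiny contigs with a single Q. This ranking tells you where to look, but is never grounds for cutting.

2. Add contigs whose markers belong to different linkage groups, with the Q-rich ones at the front.

3. Set aside reads for randomly chosen low-Q contigs and for late merges, which can still be wrong.

4. Sequence both ends of clones spread along each selected contig. Mask repeats and align to the reference. Accept clones whose ends map unambiguously, in consistent orientation, within about 80 kb, twice your mean insert.

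5. Declare a chimera when at least two clones anchor to one chromosome and at least two others to another. Look for distant clusters within a chromosome as well, since that rule misses them.

6. Where just one clone disagrees, drop it or correct its marker assignment and keep the contig. Apparent duplications aligning to the same interval can reflect your two haplotypes and are no reason to split.

7. Rebuild confirmed chimeras more strictly, for example at 1e-60. Many may stay whole, which does not overrule the anchors. Separate those manually and make sure each piece maps to one region.

8. Compare confirmation rates between the high-Q and random samples. The threshold rests on little evidence, drawn from BACs, and laboratories' findings are mixed, so you need this check for your fosmids. If low-Q contigs also fail often, lower the threshold or broaden the search.

If you later obtain ends for the whole library, screen every contig computationally.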